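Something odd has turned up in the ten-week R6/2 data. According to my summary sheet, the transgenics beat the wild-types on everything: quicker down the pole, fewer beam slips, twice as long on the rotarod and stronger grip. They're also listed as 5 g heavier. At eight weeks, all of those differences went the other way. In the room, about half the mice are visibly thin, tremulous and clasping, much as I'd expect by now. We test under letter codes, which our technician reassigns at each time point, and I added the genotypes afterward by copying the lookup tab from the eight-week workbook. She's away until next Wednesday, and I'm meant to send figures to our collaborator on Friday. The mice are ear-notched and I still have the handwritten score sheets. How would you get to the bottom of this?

The copied lookup is almost certainly responsible. The letters were reassigned at ten weeks, so the eight-week key gives the wrong genotypes. Even weight has reversed, while the mice look as expected.

Don't just flip the labels or assign genotype by appearance, since some codes may not have switched groups. Message your technician for the ten-week key, or check her notebook and the cage cards. Otherwise, see whether the score sheets or current cage labels link letters to ear notches, then match those to the genotyping records. Check the spreadsheet against the handwritten scores, and reweigh the mice as a cross-check.

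If you can't recover every link, retest by ear notch with a blinded colleague, or send the eight-week figures on Friday and the rest after Wednesday.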